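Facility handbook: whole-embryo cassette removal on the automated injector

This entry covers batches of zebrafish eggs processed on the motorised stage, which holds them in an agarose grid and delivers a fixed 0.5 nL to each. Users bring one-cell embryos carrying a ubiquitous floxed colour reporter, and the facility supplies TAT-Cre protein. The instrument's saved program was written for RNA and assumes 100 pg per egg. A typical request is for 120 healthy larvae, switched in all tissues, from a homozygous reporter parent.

1. Load the protein at 2 µg/µL so that each egg receives 1 ng. Concentration in µg/µL is the dose in ng divided by the volume in nL, here 1 ÷ 0.5. The saved 100 pg setting gives no detectable switching with protein, probably because RNA is translated repeatedly while protein is supplied only once.

2. Prepare the dilution that morning, on ice, in ultrapure water. Read the lot's mass concentration first, since stocks differ. For a 10 µg/µL stock, mix 2 µL with 8 µL of water.

3. Measure the drop before each run. Falling to 0.5 ng leaves most larvae mosaic, so when in doubt err towards 2 ng. Reserve 10 ng for jobs in which complete conversion justifies losing about half the embryos.

4. Allow two carriers per larva requested. The minimum is larvae wanted ÷ (healthy fraction × fully converted fraction), and that product is about two thirds. For 120 larvae, inject 240 eggs to leave a margin, or 480 if only half are carriers.

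5. Orient the eggs so that the needle enters the single cell. Protein left in the space inside the chorion does not convert the embryo, despite its penetrating tag.

6. Keep uninjected and mock-injected siblings. They separate poor eggs and needle damage from protein toxicity.

7. Sort at four days in both channels. Accept only larvae with even new colour and no original colour, because mosaics display the new colour too.

8. Correct the next run. Double the dose if healthy mosaics predominate, and reduce it if deaths and deformities clearly exceed those in controls.

9. Check each new preparation or locus at 0.5, 1, 2 and 5 ng when possible, and record the dose with the highest yield. The starting dose rests on one lot and one reporter, true amounts may be up to twice the nominal ones, and the onset of toxicity between 1 and 10 ng is unmapped.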